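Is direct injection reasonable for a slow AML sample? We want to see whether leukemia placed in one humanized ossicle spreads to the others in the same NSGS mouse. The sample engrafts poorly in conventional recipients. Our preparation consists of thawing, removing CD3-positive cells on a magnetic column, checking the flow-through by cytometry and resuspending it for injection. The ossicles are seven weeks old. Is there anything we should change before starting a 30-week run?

Your CD3 column is the detail that matters, and it means you can go ahead with direct injection.

Trouble with this route arises when unsorted, poorly engrafting AML receives only a brief incubation with OKT3. T cells remain in that inoculum, and inside an ossicle or bone they can expand and cause graft-versus-host disease before the leukemia grows. Intravenous delivery is the better choice for such preparations. You physically remove the T cells, however, and your question requires a known starting site.

I would run it as follows.

1. Use the ossicles now, since they are within the usual 4–8 weeks of development.
2. Confirm depletion in your routine cytometry check, and save some input cells for sequencing.
3. Inject one ossicle per mouse at your usual dose, and record its position.
4. Check weight and clinical signs regularly. Roughly once a month, stain blood for human CD45, CD3, CD33, CD34 and CD14.
5. Treat at least 1% human CD45-positive cells carrying CD33, CD34 or CD14 as a graft. Tally CD3-positive cells separately, and increase welfare checks if they reach 1%.
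6. Collect tissues at around 30 weeks, or earlier if a humane endpoint is reached. Keep the injected ossicle, each uninjected ossicle and the mouse marrow separate. Do this even when blood is negative, because a weak graft may live almost entirely in ossicles.
7. Sort blasts to confirm the patient's mutations, and compare variant allele frequencies across the input and replicate animals.

Some samples will not grow whichever way they are delivered. Evidence about route and T-cell control is also limited, with mixed results among laboratories, so let the monthly CD3 stain confirm that your preparation behaves as expected.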